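A purified ATPase mutant that fails to bind its partner is easily written off as broken. Yet the same mutant may bind when purified with ADP, possibly because the nucleotide steadies a fragile protein. Preparing every variant without ADP looks fair, but harms some more than others.

Sensors made from short DNA strands offer a second example. Binding of the target may lower the signal in a cool room and raise it at body temperature, probably because the unbound strand folds differently. In both fields, an apparent property of the candidate depends on a setting that nobody varied.

**Worked case**

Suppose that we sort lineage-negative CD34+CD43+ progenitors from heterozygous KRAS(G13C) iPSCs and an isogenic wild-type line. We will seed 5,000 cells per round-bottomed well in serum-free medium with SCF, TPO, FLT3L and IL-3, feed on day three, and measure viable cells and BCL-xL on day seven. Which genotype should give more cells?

The genotypes are our candidates, and the cytokine mixture is the unvaried setting, like the purification buffer or the temperature. The analogy warns that the ranking may belong to this mixture alone. Its direction has to come from knowledge of these cells: wild type may well win, inviting the mistaken conclusion that the mutation confers no advantage.

Mutants can yield fewer cells when IL-3 is included, although they survive and cycle better in SCF plus FLT3L. Their BCL-xL may be higher even as they lose, since only survivors are measured.

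Laboratories have obtained mixed results, so test the prediction. Run SCF plus FLT3L with and without IL-3 beside the full mixture, in independent differentiations. Count with beads, look for the mutant-to-wild-type ratio dropping below one, and check whether EdU incorporation and Annexin V/7-AAD staining account for the counts.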